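One changed base under a PCR primer can stop a gene copy amplifying. Someone with four copies then scores three, on every repeat. More generally, when a count depends on copying different sequences, whichever copies poorly reads low, and replication preserves the error.

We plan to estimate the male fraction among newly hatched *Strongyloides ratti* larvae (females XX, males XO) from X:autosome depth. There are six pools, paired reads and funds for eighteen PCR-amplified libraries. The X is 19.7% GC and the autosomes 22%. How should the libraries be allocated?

Here too, we count after copying, so triplicates could agree and still be wrong.

| Gene counting | Larval sexing |
|---|---|
| Copy with a primer mismatch | AT-richer X |
| Whole copy missed | Part of X coverage lost |
| Too few copies reported | Too many males reported |

Because this loss is partial, it calls for calibration. In amplified *S. ratti* libraries, XX animals can give a ratio near 0.68, probably because PCR disfavours AT-rich fragments. Uncorrected, that means 64% males where there are none. Results differ between laboratories, so measure your own baseline.

Make two libraries per pool and six from infective larvae, which are all XX. Match DNA input, polymerase, cycles, platform and mapping filters. With female ratio b and pool ratio R, the male fraction is 2(1 − R/b), assuming equal DNA per larva.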